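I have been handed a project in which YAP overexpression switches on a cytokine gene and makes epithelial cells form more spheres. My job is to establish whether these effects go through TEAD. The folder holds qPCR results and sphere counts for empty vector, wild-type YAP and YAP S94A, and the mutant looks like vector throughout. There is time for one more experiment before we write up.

Deplete TEAD in cells expressing wild-type YAP. That has to be my experiment, because S94A also weakens association with SRF and can erase responses that TEAD loss actually increases.

I will target all expressed TEAD paralogs together and confirm that CYR61 and ANKRD1 fall. For each readout, I will divide the YAP-minus-vector difference under knockdown by that difference under control shRNA. Near zero, with healthy cells, supports a requirement, while near or above one argues against it. Until then, I can say only that the mutated region matters.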